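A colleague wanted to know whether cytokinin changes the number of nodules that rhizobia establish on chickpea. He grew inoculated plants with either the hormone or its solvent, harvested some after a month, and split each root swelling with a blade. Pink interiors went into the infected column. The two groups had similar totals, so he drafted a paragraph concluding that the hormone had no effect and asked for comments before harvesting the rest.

This conclusion could miss real inhibition. Cytokinin can induce chickpea pseudonodules that turn pink as they mature despite holding no rhizobia, and each would pad the treated total. If they were as numerous as the infected nodules, the count would double. Peripheral vascular bundles cannot settle the matter, since both structures can have them. He needs to score the cells, as follows.

1. Raise uninoculated plants with cytokinin as negative references, inoculated plants with solvent as positive references, and uninoculated plants with solvent to reveal contamination.
2. Count every swelling and section it through the middle, pink ones included. Use 100 micrometre vibratome sections in 3% agarose, or razor sections once these are shown to separate the references.
3. Apply 0.05% toluidine blue at pH 4.4, setting the time on the references.
4. Record infection when large central cells have dark purple contents. Record its absence when several sections show only smaller cells with unstained interiors. Disregard wall staining, and list decayed specimens as unscorable.
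5. If there are too many, sample randomly within each plant and multiply its total by the sample's infected fraction. Never borrow another treatment's fraction.

To verify that the pseudonodules lack rhizobia, he should take about ten from different plants, surface-sterilise them for five minutes in 1% sodium hypochlorite, rinse, crush and plate on rhizobial medium at 28°C, with true nodules alongside. Unrelated bacteria may grow, so the deciding test is whether isolates nodulate sterile-grown chickpea seedlings without cytokinin.

Evidence for pink pseudonodules is qualitative and confined to chickpea, and error rates are unknown for plants given both hormone and rhizobia. His references will show how his own cultivar and dose behave. The revised paragraph should claim only infection, because staining does not demonstrate nitrogen fixation.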